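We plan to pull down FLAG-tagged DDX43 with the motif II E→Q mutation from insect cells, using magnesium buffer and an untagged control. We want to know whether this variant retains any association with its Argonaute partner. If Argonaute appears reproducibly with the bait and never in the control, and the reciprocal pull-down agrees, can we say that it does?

A catalytic mutant used as bait makes me pause, because a change that traps one enzyme's partners can loosen a relative's. Indeed, E→Q traps Vasa complexes but reduces DDX43's Argonaute recovery, despite clamping RNA. That's why a search for partners starts with wild type, comparing EDTA against magnesium plus nucleotide.

To mislead you, though, the loss would have to erase a band or distort an estimate of normal binding. You are supposing a positive result, and asking only whether the mutant associates at all. Reduced recovery can't create a specific band.

So yes, you can. Keep your construct and buffer, run the controls you describe, and report that the variant still associates with Argonaute in lysate.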